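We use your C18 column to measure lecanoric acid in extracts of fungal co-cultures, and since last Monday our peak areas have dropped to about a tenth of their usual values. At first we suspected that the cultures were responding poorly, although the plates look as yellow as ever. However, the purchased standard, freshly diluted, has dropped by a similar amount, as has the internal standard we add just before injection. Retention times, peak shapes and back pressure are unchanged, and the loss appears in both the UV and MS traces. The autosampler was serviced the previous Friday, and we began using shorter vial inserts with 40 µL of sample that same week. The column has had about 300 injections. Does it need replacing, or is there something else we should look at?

The column is very unlikely to need replacing. With both standards down, both detectors affected and the chromatography unchanged, you are almost certainly injecting less sample. The likely causes, in order, are these:

- The needle is barely reaching the liquid in the new inserts, perhaps because its height was reset during the service. Return to the old inserts, or lower it in small steps, keeping 1 to 2 mm of bottom clearance. Flick or spin out bubbles in the insert tips.
- The injection volume or the loop or syringe configuration has changed. Compare the method and instrument settings with a run from before the service.
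- The sampling path has air, a leak or a partial blockage. Purge the syringe or metering device, then have the engineer check the needle, seat and rotor seal.

To distinguish them, inject the same standard three times from an ordinary vial holding 1 mL and three times from an insert holding 40 µL. If only the full vial gives normal areas, needle depth is the likely answer. If both are low, check the settings and hardware. Weighing a vial before and after ten 10 µL water injections should show a loss of about 100 mg.

Your cultures are probably fine. Ratios to the internal standard may still hold, but rerun the affected extracts with a fresh calibration, especially the weak ones.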